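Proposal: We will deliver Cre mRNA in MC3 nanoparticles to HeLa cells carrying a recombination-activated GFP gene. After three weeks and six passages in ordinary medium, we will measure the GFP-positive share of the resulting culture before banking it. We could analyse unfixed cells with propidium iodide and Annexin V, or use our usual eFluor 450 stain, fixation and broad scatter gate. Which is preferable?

Review: The mRNA will be long gone, but that is harmless because recombination is permanent and inherited.

Counting non-expressers after a potentially damaging delivery does raise another question, since injured cells that evade a viability stain inflate the negatives. Hours after nanoparticle treatment, low-forward-scatter cells can hold cargo without expressing it, and eFluor 450 can miss half of those that propidium iodide and Annexin V detect.

That requires the acutely injured cells to be in the sample. After six passages without particles, you will be measuring the descendants of survivors. Use your usual method: stain, wash, fix, and report the GFP-positive percentage of dye-negative singlets, with untreated reporter cells setting the threshold.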